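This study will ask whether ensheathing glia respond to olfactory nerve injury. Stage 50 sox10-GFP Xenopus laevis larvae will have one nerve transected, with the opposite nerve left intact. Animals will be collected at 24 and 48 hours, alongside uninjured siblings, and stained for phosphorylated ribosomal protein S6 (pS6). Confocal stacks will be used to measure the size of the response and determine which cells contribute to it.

**Cell definition.** Putative ensheathing glia will be defined by vimentin staining and morphology. A GFP mask would miss most of them, because sox10-GFP labels only scattered round cells, usually superficial, even when amplified with anti-GFP. Vimentin labels approximately 300 fusiform cells distributed through the nerve.

**Validation.** Evidence for the reporter pattern is limited to one line, and not all laboratories agree. We will first count both populations in uninjured pilot nerves and revise the definition if needed.

**Preparation.** Axons will be labeled by nasal dextran electroporation before transection, about three days ahead of fixation. Tissue will be fixed for one hour, cut into 300 µm horizontal slices, and incubated with anti-vimentin (1:250) for two nights at 4°C. We will also stain pS6 and nuclei, using sibling sets where channels are limiting.

**Imaging.** Full-thickness stacks will be resliced at anterior, middle, and posterior positions to confirm wrapping in intact nerves. The bulb will be cropped out, because its radial glia contain vimentin and its neurons show pS6 regardless of injury.

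**Classification.** Marker, shape, depth, and abundance will be considered jointly. Bipolar vimentin-positive cells around fascicles will count as putative glia. Flat fibronectin-positive cells encasing the whole nerve will count as putative fibroblasts, even if vimentin-positive. Macrophages will be assessed in separate mpeg1-GFP larvae. The round sox10-GFP-positive cells will be reported under that name, with no identity assigned.

**Response size.** For each animal, we will calculate R = (summed, background-subtracted pS6 in the cut nerve) / (the same quantity in the intact nerve). We expect about 1 without injury, a variable rise to around fivefold at 24 hours, and a return toward baseline by 48 hours.

**Attribution.** All four populations can respond, so R alone cannot establish glial involvement. That conclusion will require pS6 within individual cells meeting the vimentin-based definition.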